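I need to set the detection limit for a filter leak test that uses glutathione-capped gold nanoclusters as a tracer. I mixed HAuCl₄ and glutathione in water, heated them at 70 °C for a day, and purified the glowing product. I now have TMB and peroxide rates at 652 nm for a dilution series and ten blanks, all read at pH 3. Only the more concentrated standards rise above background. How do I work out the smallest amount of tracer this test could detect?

Those rates arise because the clusters catalyze TMB oxidation, so your calibration slope depends on their activity per unit of gold. That activity is largely set during growth. Gold salt and glutathione alone sit near pH 2, giving clusters around 30 times slower than those grown at pH 10. A limit calculated now would describe a needlessly weak tracer.

Remake it first. Combine 14.72 mL water, 2.00 mL fresh 20 mM HAuCl₄ and 3.00 mL 20 mM reduced glutathione. Add 280 µL 1 M NaOH and confirm a pH near 10 before stirring at 70 °C for 24 hours. Purify as before, and keep the readout at pH 3, because neutral conditions slow it.

Repeat the standards and blanks, then plot blank-subtracted initial rate against gold concentration. Estimate the detection limit as three times the standard deviation of the blank rates divided by the calibration slope.

The evidence for the size of the gain is limited, so calibrate your old stock alongside the new one, both in your actual filtrate.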